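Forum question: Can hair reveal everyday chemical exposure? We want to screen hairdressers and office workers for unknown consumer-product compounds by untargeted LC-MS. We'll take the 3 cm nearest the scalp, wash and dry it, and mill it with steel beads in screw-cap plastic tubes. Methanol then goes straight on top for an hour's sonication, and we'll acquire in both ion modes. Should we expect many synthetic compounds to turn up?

Best answer: Consider what else your solvent will touch. It will spend an hour against a wall that has just been battered by something harder than itself. A surface scored in that way sheds its own ingredients into organic solvent, and the detector can't tell where a molecule came from.

Here steel scores the plastic and methanol does the leaching, even if you buy reinforced tubes. So expect synthetic compounds, but expect some of them to be from the tube. In an exposure screen they will look like just what you hoped to find, and you could credit both groups with exposures they never had. The added background can also suppress compounds that really are in the hair. Blank filtering helps with the first error and does nothing for the second.

Keep the milling dry, and transfer the powder to a clean, tared tube before adding methanol. Leave the beads behind, and resist scraping or rinsing out the residue. You will lose some powder, so weigh what you moved and divide every intensity by that figure instead of the starting hair mass. Take blanks through the milling and a mock transfer, and discard features below three times the blank. Some plastic debris may come across with the powder, so inspect your real samples for polymer series before reporting anything as an exposure.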